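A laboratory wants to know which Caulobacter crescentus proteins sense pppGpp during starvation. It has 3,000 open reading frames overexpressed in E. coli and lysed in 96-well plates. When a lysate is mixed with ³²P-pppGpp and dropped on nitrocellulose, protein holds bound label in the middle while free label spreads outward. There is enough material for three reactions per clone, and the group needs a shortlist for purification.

The natural plan is to screen in triplicate and check the winners for specificity. To see what this misses, consider where the signal comes from.

With trace probe, fraction bound is approximately f = S/(1 + S), where S sums concentration/Kd over all binding sites. That sum includes host GTP-binding proteins, which also accept pppGpp. Clones overexpressing such proteins give high wells and widen the plate's spread. Because this binding is real, it recurs in each replicate, and a modest selective binder can remain under the cutoff.

Unlabeled GTP multiplies each shared site's apparent Kd by 1 + [GTP]/Kd(GTP). Terms for tight GTP binders therefore shrink, while selective terms barely change. A hidden binder can now stand out, provided its well is tested. Real targets that accept both nucleotides shrink too. It follows that the entire library needs both conditions.

1. Assign one reaction per clone to no competitor and another to 100 µM GTP. Only the third is available for repeats.
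2. Pilot empty vector, a GTPase and a known selective binder. Adjust GTP unless it lowers the first two and leaves the third well separated.
3. Add 10 µL lysate to 10 µL of roughly 0.2 nM probe in 10 mM Tris pH 7.5, 100 mM NaCl and 5 mM MgCl₂, with or without GTP. After 10 minutes at room temperature, spot about 2 µL.
4. Measure f = (inner signal − inner area × outer-ring signal per area)/total signal.
5. Take Z = (f − mean)/standard deviation within each plate and condition, omitting added controls.
6. Shortlist anything exceeding 2.5 in either pass. Scoring with GTP suggests selectivity, while disappearing suggests shared binding. Examine f as well, because Z rises whenever spread contracts.
7. Verify with purified-protein titrations and unlabeled competitors.

This model is plausible but not separately tested, and the usual yield of extra targets is unknown. Count your confirmed GTP-only hits to measure it. The dose is unoptimized and cannot establish selectivity at millimolar cellular GTP.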